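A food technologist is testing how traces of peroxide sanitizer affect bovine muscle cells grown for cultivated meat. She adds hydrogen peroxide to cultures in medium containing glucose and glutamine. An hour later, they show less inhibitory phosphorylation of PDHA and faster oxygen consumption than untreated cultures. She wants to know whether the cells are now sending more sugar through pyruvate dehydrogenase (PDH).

**1. What has most likely happened to PDH?**

It has probably slowed, although both readouts seem to say otherwise. Peroxide can reversibly oxidize three cysteines on the complex's E2 subunit, DLAT, and this brake can dominate even as PDHA loses phosphate. Meanwhile, glutamine metabolism can push oxygen consumption upward.

**2. Which measurement matters most, and how should she make it?**

She needs the enzyme's actual rate. Using cultures matched for density and exposure time, she should isolate mitochondria with phosphatase inhibitors, assay PDH and divide by protein content. Reductants must stay out of the buffers, or an inhibited enzyme could recover before she measures it.

**3. How can she check that this explanation applies to living bovine cells?**

She should supply carbon-13 glucose for five to ten minutes and calculate labeled citrate over labeled pyruvate. A lower ratio after peroxide supports reduced PDH flux. Losing the respiratory increase under glutaminase inhibition would implicate glutamine. These checks matter because laboratories disagree, and a mechanism described mostly in human cells may not carry over to cattle.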